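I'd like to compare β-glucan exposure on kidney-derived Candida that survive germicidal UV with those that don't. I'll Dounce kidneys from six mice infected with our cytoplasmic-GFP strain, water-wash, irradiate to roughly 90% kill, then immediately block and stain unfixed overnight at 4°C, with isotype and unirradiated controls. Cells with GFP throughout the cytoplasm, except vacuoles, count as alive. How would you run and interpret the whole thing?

What stops me is using GFP to score survival after UV. Loss of cytoplasmic GFP reports death when membranes fail or the cell's contents break down, but germicidal UV kills mainly by damaging DNA. A cell that will never form a colony can stay intact and green for many hours, and yours go straight to 4°C, which slows any deterioration further.

So at 90% kill by plating, I'd expect nearly all previously green cells to remain green. Roughly nine in ten of your "survivors" would be reproductively dead, while the GFP-negative group would mostly be cells damaged by the host or the Dounce. Those may stain brightly for β-glucan, falsely suggesting that masking protects against UV. Your unirradiated control would show about the same green fraction, but it couldn't identify the true survivors. Propidium iodide would fail for the same reason.

I'd define survival by growth instead. Stain the unirradiated preparation cold with a directly labelled antibody, keeping your isotype control, and sort GFP-positive cells into low and high β-glucan fractions. Irradiate half of each as a thin, dilute suspension, and plate both halves, protected from light. Survival is then irradiated CFU divided by unirradiated CFU for each fraction, paired within each of the six mice.

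Match size and morphology across fractions, since clumps and multicellular hyphae survive more readily as colony-forming units. A consistent difference would then link prior β-glucan exposure to UV survival.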